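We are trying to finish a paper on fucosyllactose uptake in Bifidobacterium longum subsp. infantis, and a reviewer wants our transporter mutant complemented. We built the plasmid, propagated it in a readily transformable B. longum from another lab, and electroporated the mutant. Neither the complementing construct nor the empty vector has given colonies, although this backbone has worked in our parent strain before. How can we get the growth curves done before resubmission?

Both failed plasmids last replicated in someone else's strain. Its methylation need not shield them from your mutant's restriction enzymes, and it can make transformation poorer than with unmethylated DNA, despite the shared species.

Remake both in dam⁻ dcm⁻ E. coli, unless you have a restriction-deficient derivative of your own strain that still methylates. Electroporate 0.5–1.5 µg of each unmethylated plasmid. This cause is plausible but unproven, so run equal amounts of the old preparations alongside, in triplicate with the same cells. Then start growth curves from confirmed transformants.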